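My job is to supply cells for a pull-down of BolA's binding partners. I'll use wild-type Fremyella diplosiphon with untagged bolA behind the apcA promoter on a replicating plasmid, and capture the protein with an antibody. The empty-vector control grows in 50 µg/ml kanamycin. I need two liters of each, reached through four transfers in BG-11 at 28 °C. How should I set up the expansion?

The usual fear with pull-downs is that a tag will disturb binding, but my bait has none.

What gives me pause is keeping a strongly expressed regulator on the same molecule as the resistance gene. Demanding more resistance probably enriches for cells with more of that molecule, and they get more regulator whether they can stand it or not. So kanamycin could be acting as a dial for BolA, something the control would never reveal. If I copy its medium, I'll lose my cells. If I reduce the dose too little, I might get a promising starter and then lose the large flask.

I couldn't calculate the limit from that argument, but for this strain it is known to be around 3.5 µg/ml, under a tenth of what the control takes. I'll expand at 3.5 and keep a reserve at 2. A good starter won't tempt me higher, because early growth can occur at about four times a sustainable dose. At all four transfers I'll spin down a sample and check for the blue or pink supernatant that means lysis. A plasmid-free flask will tell me whether selection still works, and if it doesn't, I'll start from early-passage cells and check the plasmid at each step. The control gets the same low dose, and I'll confirm excess BolA by immunoblot before harvesting.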